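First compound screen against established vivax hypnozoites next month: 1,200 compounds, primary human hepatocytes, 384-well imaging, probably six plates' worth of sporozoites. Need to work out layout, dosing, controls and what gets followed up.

I'd screen once at 10 µM across five plates and confirm hits on a second isolate, since you can't duplicate everything.

1. Use the inner 308 wells, with medium in the outer ring. Each plate takes 240 compounds, 36 scattered DMSO wells, 16 nigericin wells at about 200 nM, and eight each of tafenoquine and a PI4K inhibitor such as KDU691. The latter should clear schizonts but spare established hypnozoites. Use plate six for reference curves and repeats of priority compounds.

2. Seed about 18,000 hepatocytes per well from a lot known to support vivax, and infect two days later. Start around 15,000 sporozoites per well, aiming for at least 40 hypnozoites. If the dissection falls short, drop plate six before thinning the inoculum.

3. Dose in fresh medium on days 5, 6 and 7 after infection, at 0.1% DMSO. Earlier dosing picks up prophylactic activity.

4. Fix on day 12 if your cultures last, because slow killers, including 8-aminoquinolines, are easily missed on day 8. Otherwise use day 8 and expect tafenoquine to look weak.

5. Stain for UIS4 and DNA, image whole wells, and count hypnozoites, schizonts and hepatocyte nuclei separately. Set the size gate using the DMSO and PI4K wells.

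6. Normalise within each plate, looking for Z' above about 0.3. Call hits at 70% hypnozoite reduction or more, at least three robust standard deviations from DMSO, with more than 80% of host nuclei remaining. Inspect every hit's images.

7. Take the best 20 to 30 into duplicate eight-point, threefold curves from fresh powder, which needs about two plates. Prioritise reproducible killing at doses without nuclei loss, with a tenfold window over host toxicity.

8. Retest compounds that cost about 20% or more of host nuclei at 1 and 0.1 µM, whatever their parasite counts. Damaged hepatocytes can fail to clear dying hypnozoites, so a selective compound can look inactive at a toxic dose. Expect most to prove nonselective.

If the library is rich in cytotoxic or already potent compounds, screen at 1 µM instead. Rehearse the whole schedule on an uninfected plate now, since washer damage and evaporation are much cheaper to discover without sporozoites.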